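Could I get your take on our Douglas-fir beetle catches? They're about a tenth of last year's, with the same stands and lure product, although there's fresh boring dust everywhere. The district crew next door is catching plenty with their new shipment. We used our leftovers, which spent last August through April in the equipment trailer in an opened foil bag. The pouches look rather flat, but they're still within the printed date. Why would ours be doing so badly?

Your lures have most likely run out in storage. Pouches release continuously once the foil is open, and a trailer in August speeds that up considerably. The printed date assumes sealed, cold storage. Flat pouches point the same way, and the fresh boring dust and your neighbours' catches show that beetles are flying.

Replace them all now, borrowing from the district crew if you can, because the main spring flight won't wait for a slow shipment. Change every component, including any ethanol pouch, since they empty at different rates and one that still looks full doesn't mean the blend is right. For a quick check, weigh a few old pouches against new ones of the same type. For a firmer one, leave old lures in three or four traps, each paired with a freshly baited trap about 50 m away. A week of warm afternoons should make the difference obvious.

If fresh lures also do badly, the next suspect is competition from all that newly attacked timber, especially fresh windthrow, which can outdraw a trap. Move traps into openings 50 m or so from it and well clear of healthy Douglas-fir. Also ask whether anyone has put out MCH nearby, since that repels the beetles, and check for blocked funnels or holed cups. If catches stay low, swap a few complete traps with the district crew to separate equipment from location, and use a survey of newly attacked trees to judge the population.

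Flag this season's counts so far as unreliable rather than reporting a decline. You can't correct them with a multiplier, because you don't know how much the lures were releasing, but the district's records can fill in flight timing. In future, buy one season's supply at a time and keep leftovers in resealed foil bags in a freezer, away from food. Writing the weight of a new pouch on the bag makes checking them next spring easy.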